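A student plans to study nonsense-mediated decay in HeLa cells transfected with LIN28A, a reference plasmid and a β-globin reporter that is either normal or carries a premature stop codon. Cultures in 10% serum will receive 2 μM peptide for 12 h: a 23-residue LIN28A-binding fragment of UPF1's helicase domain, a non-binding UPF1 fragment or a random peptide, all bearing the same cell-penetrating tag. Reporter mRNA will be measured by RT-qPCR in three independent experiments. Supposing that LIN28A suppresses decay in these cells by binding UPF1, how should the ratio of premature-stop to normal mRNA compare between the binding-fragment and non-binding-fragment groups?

Let's start inside a HeLa cell before the peptide arrives. LIN28A is holding back UPF1, so some premature-stop transcripts that would have been destroyed survive. The normal reporter is largely indifferent to this, so the ratio sits higher than it would with full decay activity.

Now we follow the peptide. It lands in serum, where proteases begin trimming it, and some of what enters cells stays in endosomes. Could it be gone before it acts? Tag-driven uptake takes roughly minutes to an hour or two, so entry can compete with degradation, and 2 μM is a reasonable working dose. The fraction reaching the cytosol occupies LIN28A and frees UPF1. Newly exported premature-stop transcripts are then destroyed more efficiently, while older survivors turn over. Twelve hours allows that pool to shift. To erase the difference, competition would have to be negligible or end early enough for the pool to refill. Partial loss of peptide and a smaller effect seem more likely.

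We should also ask whether the cell responds to the peptide for some other reason. A cationic tag can stress cells and dampen the translation that decay needs, but both groups receive the same tag at the same dose. A helicase fragment might instead bind another decay factor. That effect would have to be sequence-specific and as large as the relief from LIN28A to cancel it, and nothing here suggests that of an isolated 23-residue piece. Treating cells without LIN28A would check the attribution.

We therefore expect a lower ratio of premature-stop to normal mRNA with the binding fragment than with the non-binding fragment, reflecting restored decay. The non-binding group should resemble the random-peptide group, normal reporter levels should change little, and the rescue may well be partial.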